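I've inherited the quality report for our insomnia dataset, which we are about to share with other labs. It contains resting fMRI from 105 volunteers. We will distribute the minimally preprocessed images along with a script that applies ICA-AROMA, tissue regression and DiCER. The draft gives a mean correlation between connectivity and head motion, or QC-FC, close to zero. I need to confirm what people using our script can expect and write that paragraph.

That figure comes from one execution, and our users will each get their own. AROMA's ICA initializes randomly, and DiCER compounds the resulting differences. At our sample size, the cohort mean could drift across a band roughly 0.1 wide, so landing near zero may have been chance. Shipping a fixed seed would make the figure reproducible without making it typical.

I'll therefore execute the full script about ten times on unchanged images and settings, noting a different seed each time. I must clear cached outputs and see that the decompositions actually differ. Tissue signals, DiCER regressors, filtering and connectivity all get recomputed, and the resulting matrices stay separate.

Each execution yields a signed mean QC-FC and a median absolute QC-FC, the latter because a zero mean can conceal cancellation. My paragraph will quote the average and range of both, with the standard error s/√K, where s is their standard deviation over K executions. I'll also check distance dependence and preserved signal each time, and warn users that a single execution exposes them to the full spread.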